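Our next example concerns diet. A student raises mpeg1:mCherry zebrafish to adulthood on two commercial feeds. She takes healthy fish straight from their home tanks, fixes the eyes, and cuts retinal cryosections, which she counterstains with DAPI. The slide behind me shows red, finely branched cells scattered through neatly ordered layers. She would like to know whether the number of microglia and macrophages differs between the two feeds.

Most people would start by counting the red cells, and here they would be right. That approach fails in the first days after a destructive retinal lesion, when many apparent macrophages lack mCherry and you need L-plastin counts, checked with Mpx and H&E. But these fish came straight from their tanks with intact retinas, where the reporter labels essentially every leukocyte. So she should count red cells with intact nuclei in several non-adjacent sections, express them per 100 µm of retina, and compare the feeds using one average per fish.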